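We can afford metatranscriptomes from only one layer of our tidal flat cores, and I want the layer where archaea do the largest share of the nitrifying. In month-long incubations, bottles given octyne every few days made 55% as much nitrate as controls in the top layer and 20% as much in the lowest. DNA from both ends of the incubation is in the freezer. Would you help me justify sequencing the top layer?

Hold the order, because the top layer may simply be where octyne inhibited bacteria least. Repeated dosing does not guarantee inhibition in sediment. First measure bacterial amoA in your stored DNA. An increase in the nitrate-producing octyne bottles indicates that bacteria kept working. In that case, model nitrate and both groups' gene counts across treatments, estimating residual bacterial activity separately for each layer. Choose by the fitted archaeal share without inhibitor. The ranking could change, or archaea could prove to be minor contributors throughout the core.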